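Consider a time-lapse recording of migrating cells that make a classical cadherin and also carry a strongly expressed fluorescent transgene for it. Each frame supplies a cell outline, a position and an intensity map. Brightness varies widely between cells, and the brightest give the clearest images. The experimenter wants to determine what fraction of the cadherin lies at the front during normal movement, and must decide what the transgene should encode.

Background-corrected intensity is roughly proportional to local reporter abundance. It represents normal cadherin behavior only if the reporter follows native molecules without changing migration.

Every added ectodomain can contribute adhesion, and every added tail can bind catenins. Interference should therefore grow with brightness. Eliminating adhesion alone leaves tails that probably draw catenins away from functional cadherin, the likely basis of dominant-negative arrest. Hence both interactions must be eliminated.

Following native molecules requires a third interaction, lateral pairing, to survive. These conditions suggest a protein consisting of signal peptide, prodomain, EC1, EC5, membrane span and adjoining charged residues, with EC2–EC4 absent and a fluorophore standing in for the tail.

With summed intensities F, M and R in the front, middle and rear thirds, the front fraction is F/(F + M + R). Compute it separately for rest and elongation. This ratio cancels overall brightness but cannot correct for arrest.

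Experimental backing is narrow, so test both premises. The reporter should colocalize and co-immunoprecipitate with intact cadherin, and the highest expressers should travel like unlabeled cells while dominant-negative controls stall.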